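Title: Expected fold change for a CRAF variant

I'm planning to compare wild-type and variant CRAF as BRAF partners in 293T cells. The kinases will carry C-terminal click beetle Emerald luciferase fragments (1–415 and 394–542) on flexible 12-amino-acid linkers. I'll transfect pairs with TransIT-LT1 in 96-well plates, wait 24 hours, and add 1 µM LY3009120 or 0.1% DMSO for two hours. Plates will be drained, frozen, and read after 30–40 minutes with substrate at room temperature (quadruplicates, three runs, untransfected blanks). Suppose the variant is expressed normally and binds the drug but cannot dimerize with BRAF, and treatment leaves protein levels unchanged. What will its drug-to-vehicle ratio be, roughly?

Let's follow the light back to its source. Our cells make both fusions for 24 hours, and then LY3009120 binds the kinases and stabilises their dimer-forming conformation. Wild-type CRAF pairs with BRAF and brings the luciferase fragments together. Our variant binds drug but cannot take that next step, so both its treated and vehicle wells are left with background complementation.

Could the fragments associate on their own and give us a false rise? They can produce some light when overexpressed, but that depends on their concentration, and protein levels are unchanged. The drug has no evident reason to increase their affinity, so this contribution appears equally above and below the line.

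Could we instead be concentrating them locally? RAF inhibitors can promote binding to active RAS, which might bring non-dimerising kinases close together at the membrane. To double our signal, those encounters would have to supply as much light as the entire vehicle background. In 293T cells without added or mutant RAS, active RAS should be scarce relative to the overexpressed fusions, so a small rise is conceivable but a wild-type-sized response is unlikely.

Then we drain, freeze and thaw. Draining removes most free drug, limiting any direct effect on luciferase, and any cells lost should be similar between treatments. Freezing opens the cells, and their contents are diluted during the 30 to 40 minutes with substrate. We may lose some genuine complexes and enzyme activity, but dilution disfavours chance encounters, and none of these steps restores the variant's missing interface.

We should expect a drug-to-vehicle ratio of about 1, perhaps slightly above, while wild-type CRAF rises clearly. The variant's absolute signal will probably be low but may exceed the untransfected blanks. If it sits very close to them, we should report the counts too, because dividing two small blank-subtracted values will make the ratio noisy.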